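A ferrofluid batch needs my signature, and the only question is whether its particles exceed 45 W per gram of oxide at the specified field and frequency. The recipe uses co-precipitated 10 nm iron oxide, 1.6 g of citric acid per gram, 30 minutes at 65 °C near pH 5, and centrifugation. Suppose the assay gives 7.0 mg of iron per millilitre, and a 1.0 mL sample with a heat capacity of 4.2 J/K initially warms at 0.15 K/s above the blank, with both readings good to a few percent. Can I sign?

What catches my eye is the large dose of warm citric acid followed by a spin. In fluids made like this, often about half the iron is not in magnetic particles. The assay includes it although it gives negligible heat, so specific loss power (SLP) based on total iron comes out too low. If I had to state how good these particles actually are, or rank them against another formulation, I would get the magnetic oxide mass from the fluid's spontaneous magnetization.

But I only have to show that they clear a minimum. A lower bound can do that if it is high enough, so I'll go through the ordinary calculation.

First, I confirm that the heating run uses the field amplitude and frequency in the specification, and that the assay sample comes from the same final fluid.

Second, I find the power. On the supposed readings, it is 4.2 J/K × 0.15 K/s = 0.63 W.

Third, I put the mass on the specification's basis. The millilitre contains 7.0 mg of iron, and the oxide is about 70% iron, so counting all of it as oxide gives 10 mg.

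Fourth, I divide. The SLP is 0.63 W/0.010 g = 63 W/g, which exceeds 45 W/g by far more than the measurement error.

Could the nonmagnetic iron overturn that? Excluding it would leave the 0.63 W untouched and shrink the mass, so the SLP could only go up. A result below 45 W/g would be a different matter, because good particles might then be failing on account of iron that doesn't heat. With the conservative figure already over the line, magnetometry cannot change the verdict, and I have no reason to book it.

Given those readings, I'll enter “63 W/g of oxide, calculated from total iron, a lower bound for the magnetic particles” and sign the batch off as a pass.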